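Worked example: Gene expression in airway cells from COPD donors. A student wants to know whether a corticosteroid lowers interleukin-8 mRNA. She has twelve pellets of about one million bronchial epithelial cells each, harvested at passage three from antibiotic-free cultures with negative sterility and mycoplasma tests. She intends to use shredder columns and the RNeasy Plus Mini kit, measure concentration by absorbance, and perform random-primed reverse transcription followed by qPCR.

Her plan is appropriate. Airway material needs extra treatment when it brings bacteria with it, as sputum does. Those organisms probably remain intact in lysis buffer, allowing their DNA to evade the gDNA eliminator column and inflate the apparent RNA yield. Such specimens are vortexed for 5 minutes with 0.5 and 1.0 mm ceramic beads before that column. These pellets, however, come from cultures that tested free of bacteria without antibiotics to mask growth. There are no bacterial walls to break, and the donors' diagnosis does not alter that.

She should therefore lyse each pellet in 350 µL of Buffer RLT Plus, prepared as the kit directs, and homogenise it through the shredder. The lysate then passes through the eliminator, which captures the released human DNA. She adds ethanol to the flow-through, binds the RNA to the RNeasy column, washes and elutes.

Absorbance is a reasonable guide to input here, and an ordinary RNA integrity number can be read at face value. With the usual no-RT and no-template controls, she can compare treated and untreated cells after normalising to stable reference genes.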